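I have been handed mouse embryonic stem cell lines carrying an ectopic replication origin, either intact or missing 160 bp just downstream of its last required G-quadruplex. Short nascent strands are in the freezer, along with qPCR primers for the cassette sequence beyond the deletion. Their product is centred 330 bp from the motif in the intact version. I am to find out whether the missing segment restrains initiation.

Nascent strands grow outwards from initiation sites, so their abundance peaks locally, even when they are a kilobase long. Our amplicon sits only 170 bp from the motif after the deletion. That alone might roughly double its signal and mimic the loss of an inhibitor. I will move the deletion line's amplicon 160 bp further into the cassette, restoring 330 bp, and calibrate each pair on its line's genomic DNA. Evidence for the effect's size is thin, so I will also run both pairs on both lines and plot signal against distance.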